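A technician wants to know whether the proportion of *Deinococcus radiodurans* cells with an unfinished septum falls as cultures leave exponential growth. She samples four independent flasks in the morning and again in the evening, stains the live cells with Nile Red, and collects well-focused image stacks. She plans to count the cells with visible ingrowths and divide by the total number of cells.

She should count the visible ingrowths just as she intends.

**Question 1. When would a missing line be poor evidence that a septum is absent?**

It would be poor evidence if the stain did not mark septa. In live cells of this species, a half-hour pulse of the wall dye BADA appears to leave them essentially unlabeled, so dividing cells can look undivided.

**Question 2. Why can she trust her own images?**

She used Nile Red, which diffuses through membranes and shows both partial and complete septa. Its signal does not depend on incorporation into the wall, so she needs no additional stain or correction.

**Question 3. How should she obtain the answer?**

She should hide the sample identities and inspect each stack, counting compartments divided by a closed septum as separate cells. For every sample, she divides the number of cells with partial ingrowth by the number scored. She then subtracts each flask's morning fraction from its evening fraction and reports the mean of the four differences with a confidence interval.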